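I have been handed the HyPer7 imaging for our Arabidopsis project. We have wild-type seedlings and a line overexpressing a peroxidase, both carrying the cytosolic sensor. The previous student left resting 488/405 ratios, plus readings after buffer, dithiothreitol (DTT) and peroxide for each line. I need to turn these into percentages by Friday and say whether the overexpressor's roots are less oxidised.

I should check that DTT lowers each line's ratio below buffer before calling it zero. With altered redox balance, DTT can oxidise HyPer7, and that inflated floor would make my overexpressor look falsely reduced. The evidence comes from Nicotiana leaves, so roots need their own check. If the direction reverses, I will get the floor from cytosolic ascorbate peroxidase without DTT, verified against an enzyme-free control. Failing that, I will use wild-type endpoints throughout and say so, provided the maxima are similar. Otherwise, I will report ratios relative to buffer-treated wild type.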